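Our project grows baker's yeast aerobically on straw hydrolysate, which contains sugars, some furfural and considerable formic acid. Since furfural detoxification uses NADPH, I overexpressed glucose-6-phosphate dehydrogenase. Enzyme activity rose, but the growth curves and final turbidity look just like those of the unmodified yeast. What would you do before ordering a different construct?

The formic acid in an aerated culture stands out. It inhibits complex IV, and additional NADPH might aggravate oxidant production, leaving a useful enzyme looking idle.

Split three clones of each yeast between hydrolysate containing 10 mg/L butylated hydroxytoluene and hydrolysate containing only its solvent. Take modified over unmodified final turbidity in each medium. A hidden benefit requires the antioxidant ratio to exceed both one and the solvent ratio, allowing for uncertainty.

Findings conflict across labs and may not extend to hydrolysate, so stain for reactive oxygen species. If they stay high despite treatment, the question remains open.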